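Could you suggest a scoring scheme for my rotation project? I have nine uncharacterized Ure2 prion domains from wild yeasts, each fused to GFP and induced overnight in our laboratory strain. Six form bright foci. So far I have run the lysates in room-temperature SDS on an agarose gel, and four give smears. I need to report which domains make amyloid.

Reporting only those four could omit your most resistant amyloids, because some enter agarose only after boiling. Rerun all nine in 1% SDS, placing an unheated aliquot beside one boiled for about 7 minutes. Accept a polymer smear in either lane as evidence of amyloid. Do not demand conversion to monomer, since boiling may dissolve these polymers only partly. Include a known heat-sensitive prion, whose collapse shows that heating worked. Nobody knows how common the resistant patterns are, so back them up with thioflavin T staining of the cells.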